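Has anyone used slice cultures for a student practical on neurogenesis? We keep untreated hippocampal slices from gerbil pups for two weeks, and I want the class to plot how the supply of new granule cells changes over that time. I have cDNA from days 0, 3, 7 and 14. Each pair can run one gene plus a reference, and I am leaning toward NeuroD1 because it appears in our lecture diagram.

Give them DCX. In cultured mouse slices, NeuroD1 mRNA can look unchanged for a fortnight although granule cell output has dropped around 90%, so your class could wrongly conclude that nothing happened. DCX, like Hes5, roughly halves within three days and eventually reaches 20–30%, which still understates the loss.

Have them plot 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is DCX Ct minus reference Ct. The evidence is limited even in mice, so first check that gerbil DCX follows BrdU/Prox1 counts in sister slices labeled early and late.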